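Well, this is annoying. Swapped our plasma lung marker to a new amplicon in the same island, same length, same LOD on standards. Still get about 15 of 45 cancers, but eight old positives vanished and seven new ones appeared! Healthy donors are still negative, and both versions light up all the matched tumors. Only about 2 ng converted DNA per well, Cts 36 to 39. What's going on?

This looks like sampling noise. Two nanograms is at most about 600 genome copies, and Cts of 36 to 39 suggest only a few methylated molecules. Fragmentation separates the sites, so each assay catches a different subset by chance. Real differences in methylation or fragmentation between the sites could contribute, though the matched tumors argue against methylation.

Together they catch 22 of 45. Independent assays would catch about 24 (15 + 14 − 15 × 14/45), and shared tumor shedding should lower that a little.

To check, run both assays in several replicates on the discordant samples. If each disagrees with itself as much as with the other, it's sampling. If patients consistently favor one amplicon, it's the site.

Either way, keep both amplicons, counting either as positive and scoring the island once. If they overlap, move one, ideally to the opposite strand. Recheck specificity, since false positives accumulate too. Extract 4 mL or more of plasma and load the whole converted eluate. If sensitivity stays low, add independent markers.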